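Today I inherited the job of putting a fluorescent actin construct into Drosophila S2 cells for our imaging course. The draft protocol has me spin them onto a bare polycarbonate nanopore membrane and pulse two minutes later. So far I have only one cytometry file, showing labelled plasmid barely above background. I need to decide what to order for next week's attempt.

My first thought was more DNA, but two minutes gives these cells very little time to attach. Being pressed onto a pore need not mean being sealed over it. If current escapes underneath, even well-chosen pulses will achieve little.

I will therefore order membranes with about 12 nm of alumina, grown by atomic layer deposition at 90 °C. Alumina greatly helps INS-1 cells, probably through early adhesion, whereas I cannot count on PVP or fibronectin at this speed. Insect cells may differ, so I need my own check.

I'll load coated and bare membranes equally, spin for a minute at 200g, and give both identical pulses after two minutes. Reading the label straight away will separate entry from expression. On spare membranes I'll watch whether cells spread singly or gather in clumps over a few hours, and only then consider more voltage.

Finally, I'll replate known numbers, with untreated and no-plasmid pulsed samples, and check fluorescence and total counts at 48 hours. Cells that float off would never appear in a viability stain.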